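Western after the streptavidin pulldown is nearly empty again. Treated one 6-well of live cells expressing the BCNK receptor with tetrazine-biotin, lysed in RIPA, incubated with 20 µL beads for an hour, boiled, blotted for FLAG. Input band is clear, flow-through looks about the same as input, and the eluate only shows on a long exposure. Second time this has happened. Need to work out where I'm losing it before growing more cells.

Since the flow-through matches the input, I'm probably losing it at or before capture. My first suspect is leftover tetrazine-biotin, including its adduct with free BCNK, filling the beads. The fix is three or four cold PBS washes before lysis, then a desalting spin column and 50 µL of beads.

Next is poor labeling because residual BCNK consumed the reagent. For that I'd allow an hour in BCNK-free medium, wash, and label with fresh 20 to 50 µM tetrazine-biotin for 15 to 30 minutes, checking that the cells tolerate it. It's also possible that most receptor is intracellular and out of reach, making a small yield genuine. Even surface BCNK can stay mostly unreacted on live cells with tetrazine dyes, so the flow-through might barely drop after a good capture. That varies by system and may not apply to tetrazine-biotin.

I can check with leftover lysate. I'll desalt some, denature it in SDS, cool it, and add excess streptavidin to half before running both halves without reheating. A clear FLAG shift means labeling worked and capture failed. With little shift, I'll treat another aliquot with tetrazine-biotin, desalt and repeat. A shift only then means reactive receptor was missed on the cells, while none points to missing or damaged BCNK. If the FLAG is N-terminal, I should also confirm that the band is full length.

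If the labeled surface pool is simply small, I'll scale up to a 10 cm dish and load the whole eluate against 2% input. I'll elute with 2 mM biotin in sample buffer and compare 70 °C with boiling, which can aggregate receptors.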